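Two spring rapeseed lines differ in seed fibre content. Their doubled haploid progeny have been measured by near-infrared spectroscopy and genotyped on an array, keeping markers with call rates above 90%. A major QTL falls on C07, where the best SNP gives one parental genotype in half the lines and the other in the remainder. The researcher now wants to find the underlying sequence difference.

Most people would amplify the C07 genes from both parents and align them. To see why this can fail, consider how the calls arise.

Write an intact parent's copies as AACC. If A sequence has replaced the C segment in the other parent, it is locally AAAA. Doubled haploids inherit either state with probability 1/2.

A strictly C-specific probe therefore fails in half the lines and is filtered out. A probe that also binds A can give two distinct calls, segregate 1:1 and survive. Thus the filtered map can look identical with or without C. This cross-binding is inferred rather than demonstrated, but the loss makes testable predictions.

First, unfiltered markers sorted by position should fail as a block in one parent and the same half of the progeny. Second, primers binding both homoeologues around distinguishing bases should amplify both parents, giving double Sanger peaks from AACC and A-only peaks from AAAA.

Make these two checks before comparing alleles. If they suggest loss, divide regional long-read depth by the chromosome mean. Expect C near zero, with A near two for replacement or one for simple deletion.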